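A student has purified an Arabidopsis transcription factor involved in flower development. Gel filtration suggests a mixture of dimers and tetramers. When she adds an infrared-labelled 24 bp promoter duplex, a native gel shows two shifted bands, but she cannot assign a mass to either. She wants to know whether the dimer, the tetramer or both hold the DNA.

**1. Which experiment could show size and DNA content together?**

She should try mild fixation followed by cold SDS-PAGE, since native mobility also depends on shape and charge. She titrates fresh glutaraldehyde from 0.01% to 0.5% and picks a low dose that captures the oligomers. After binding for 15 minutes at 25°C, she fixes for 20 minutes and runs unheated samples at 4°C. She scans the dye, stains the protein and overlays the images. Position identifies each oligomer, and dye marks those carrying DNA.

**2. Glutaraldehyde reacts poorly with duplex DNA, so must SDS release the probe?**

No. A short duplex can travel with mildly fixed p53 at its tetramer and higher bands. Whether it is bonded or trapped is unknown.

**3. What must she check?**

The evidence covers only human and mouse p53, so she needs fixed, unfixed and probe-only lanes. Dye at protein bands only after fixation demonstrates retention. Specificity requires competition with a differently labelled nonspecific duplex. Because the retained fraction is unknown, brightness cannot give affinities.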